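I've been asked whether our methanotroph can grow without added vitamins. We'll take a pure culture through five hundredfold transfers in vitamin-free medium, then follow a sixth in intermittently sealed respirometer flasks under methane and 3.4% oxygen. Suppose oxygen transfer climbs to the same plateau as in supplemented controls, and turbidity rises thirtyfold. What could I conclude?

Vitamin carry-over is the obvious objection, but five such transfers dilute it ten-billionfold.

I also notice growing demand drawing on a thin reserve. As a reserve falls, delivery from it weakens, which probably helps explain why oxygen-poor cultures slow down hours before their curves flatten. Anyone timing unrestricted growth by the plateau would overestimate its length.

For that to mislead me, though, my answer would have to depend on the timing or shape of the bend. I'm asked only whether the cells multiply, and no rounding can produce a thirtyfold rise in turbidity after repeated transfers. I'll run it as planned and, given that result, report that the strain needs no added vitamins in this medium.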